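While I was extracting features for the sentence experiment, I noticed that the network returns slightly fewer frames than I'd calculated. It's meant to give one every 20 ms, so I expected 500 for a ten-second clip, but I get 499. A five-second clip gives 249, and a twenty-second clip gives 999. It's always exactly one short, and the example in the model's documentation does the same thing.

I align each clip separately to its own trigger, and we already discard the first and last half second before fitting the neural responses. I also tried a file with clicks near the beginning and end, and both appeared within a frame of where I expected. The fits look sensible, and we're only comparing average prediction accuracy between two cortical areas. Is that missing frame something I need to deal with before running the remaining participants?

No, go ahead with the remaining participants. Being exactly one frame short is what you'd expect when a network only outputs frames for complete input windows. For example, a 25 ms window stepped every 20 ms fits 499 times into ten seconds.

A wrong frame rate would give a shortfall that grows with clip length, whereas yours stays constant, and the clicks confirm there's no meaningful drift. Aligning each clip separately prevents accumulation, and the missing frame falls within the edge you already discard.

Just keep the timestamps at 20 ms steps, using the returned frame count, and trim the neural data to match rather than stretching 499 frames to 500.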